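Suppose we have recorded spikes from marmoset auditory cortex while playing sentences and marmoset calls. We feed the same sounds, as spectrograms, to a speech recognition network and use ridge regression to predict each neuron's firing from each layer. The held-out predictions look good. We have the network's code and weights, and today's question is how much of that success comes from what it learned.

You need an untrained network for comparison, and how you build it matters most. You might be tempted to shuffle the trained weights. But those weights are typically large, and scrambling them can destroy information about the sound, probably by saturating units. Default initial weights are usually small and full rank, so most information gets through. Use the shuffle, and you may credit learning with damage you caused yourself.

So construct the architecture afresh with its default initialization, using several seeds. Keep the fixed preprocessing, and load neither trained weights nor normalization statistics.

How do you know this control is healthy? Run the same regression, with the same lags, directly on the network's input. Early untrained layers should roughly match that score. If they fall far short, look for saturated or silent units.

Then report trained minus freshly initialized, beside a strong cochleagram or log-mel baseline chosen on validation data. Direct evidence on the shuffling penalty is limited, and its size depends on the stimuli, so if you run both controls, compare them separately for sentences and calls.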